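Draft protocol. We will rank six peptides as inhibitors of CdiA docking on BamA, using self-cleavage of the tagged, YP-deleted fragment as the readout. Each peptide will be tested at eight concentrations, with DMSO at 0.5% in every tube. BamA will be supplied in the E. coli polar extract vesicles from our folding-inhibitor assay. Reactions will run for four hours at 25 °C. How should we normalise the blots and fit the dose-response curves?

Comments. Solvent effects won't distort the ranking, as DMSO is constant throughout.

Before fitting anything, consider that the assay platform is being carried over to a second function of its target. Conditions established for one function may give no activity in another that proceeds by different steps. Normalisation then means dividing by an uninhibited signal that isn't there.

Your vesicles are established for BamA-catalysed folding. CdiA apparently bypasses BamA's gating action and inserts on its own, which is probably why that precedent fails. In extract, even your peptide-free tubes will show no detectable cleavage. Any fitted potencies would describe blot noise, and good inhibitors would be lost.

A lipid that lets BamA fold barrels need not let it serve CdiA. The known working range is saturated PC with C10 to C14 chains, so revise as follows.

1. Reconstitute BamA in DMPC, the best of these, at about 600 lipids per protein, and make matching empty liposomes.
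2. Combine about 2.5 µM BamA with 1 µM CdiA. Hold at 25 °C, since DMPC melts only a degree lower.
3. Calculate cleaved/(cleaved + uncleaved) for each lane. Before using any peptide, confirm over 70% with BamA and only about 10% without.
4. Set those two controls as full and zero receptor-dependent activity, and fit the curves between them.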